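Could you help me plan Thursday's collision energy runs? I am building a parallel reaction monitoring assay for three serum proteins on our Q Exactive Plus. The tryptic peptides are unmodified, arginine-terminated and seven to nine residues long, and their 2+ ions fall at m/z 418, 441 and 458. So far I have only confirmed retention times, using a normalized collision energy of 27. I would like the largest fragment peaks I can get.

Switch to direct collision energy and inject at 10 first, then climb in steps of 2 until fragment areas are plainly shrinking. Expect 10 or 12 to win. Your present setting converts to roughly twice that, so searching nearby would miss the best region. Such short peptides seem to split so easily that harder collisions mainly cost you fragments.

You may see no peak, because the instrument stops at 10. If so, use 10 and label it instrument-limited. This expectation rests on few peptides, so check all three individually.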